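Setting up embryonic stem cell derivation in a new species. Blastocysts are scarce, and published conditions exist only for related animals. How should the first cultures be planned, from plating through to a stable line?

I'd start on mouse feeders with FGF2, Activin A and a Wnt inhibitor, since that combination has transferred well across several mammals. Rehearse on embryos from an accessible relative, and test your antibodies before using anything precious.

- Prepare fresh inactivated feeders a day ahead in four-well dishes. Use N2B27 with 20 ng/mL FGF2, 20 ng/mL Activin A and 2.5 µM IWR-1, at the species' body temperature and ideally 5% oxygen.
- Plate one expanded blastocyst per well after removing the zona with brief pronase treatment. Cut away excess trophectoderm if you're practiced, but otherwise plate whole. Add 10 µM Y-27632 and leave undisturbed for 48 hours, then feed daily. Gently press unattached embryos down with a needle.
- Pick compact outgrowths at about days six to ten, before trophectoderm or endoderm overtakes them. Cut each into a few pieces and replate on fresh feeders with Y-27632. Keep the original well another two weeks, since colonies can emerge late.
- Passage manually at 1:1 or 1:2 until several wells are growing, then try EDTA or TrypLE on one. Freeze as soon as you can spare a well, and test a thaw.
- Call the line stable after roughly 15 to 20 passages with OCT4, SOX2 and NANOG expression, a normal karyotype and differentiation into all three germ layers. Confirm species identity and mycoplasma status before banking.

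Use embryos in small batches and limit yourself to two media, with the closest relative's published recipe as the second. For a mouse-like rodent, I'd put 2i/LIF first.

If outgrowths repeatedly differentiate, pick earlier and stain the leftovers. Mostly GATA3 or CDX2 suggests that you need cleaner inner cell mass isolation, while SOX17 points to endoderm overgrowth. If SOX2-positive cells are scarce from the outset, revisit embryo stage and quality. Save feeder-free culture and additive dropouts until a line is banked, when experiments no longer cost embryos.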